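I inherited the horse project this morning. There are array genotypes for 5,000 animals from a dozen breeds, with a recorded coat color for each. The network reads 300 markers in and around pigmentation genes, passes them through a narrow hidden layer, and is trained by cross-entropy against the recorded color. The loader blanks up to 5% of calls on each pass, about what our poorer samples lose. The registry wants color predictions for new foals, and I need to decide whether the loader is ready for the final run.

Blanking as the only corruption makes me pause. If this were a contrastive ancestry map, trained to match two copies of one horse, I would make unmarked allele flips the main augmentation. In that setting, exact surviving calls may offer an easy way to recognize individuals, and placement of new animals suffers.

But this loss compares a prediction with a recorded color. Nothing rewards matching a horse to itself. The answer also depends on exact genotypes at particular loci. Changing one allele at the extension locus can turn a chestnut genotype into one that produces black pigment, while my label would still say chestnut. I would be manufacturing wrong examples.

So the loader stays as it is. Light masking rehearses the failed calls we really get. I'll keep missing as its own input state, split training and validation by family, and stop training when validation loss stops improving. Then I'll report accuracy for each color, with and without blanked calls, and flag foals missing a decisive marker for retyping.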